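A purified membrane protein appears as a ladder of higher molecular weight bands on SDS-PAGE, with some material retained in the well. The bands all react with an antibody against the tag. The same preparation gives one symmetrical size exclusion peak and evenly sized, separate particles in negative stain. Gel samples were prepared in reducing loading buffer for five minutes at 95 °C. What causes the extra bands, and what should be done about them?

The extra bands are almost certainly aggregates formed by heating the gel sample. Hydrophobic transmembrane helices tend to stick together at 95 °C even in SDS, producing a ladder of tagged multimers and material too large to enter the gel. The size exclusion and negative stain results indicate that the preparation itself is fine.

One gel should confirm this:

1. Mix identical aliquots of unheated protein with loading buffer to give 2% SDS and 50 to 100 mM fresh DTT. Previously boiled samples won't recover.
2. Incubate one at room temperature for 20 minutes, one at 37 °C for 15 minutes and one at 95 °C for five minutes.
3. Run them side by side, loading 1 to 2 µg for Coomassie or tens of nanograms for a western, since overloaded blots exaggerate minor species.

The ladder should largely collapse into one band in the cooler samples. Use whichever condition is cleanest from then on, and leave the purification unchanged.

If some ladder remains, load less and raise the SDS to 4%. A single persistent higher band may be an SDS-resistant native oligomer, which SEC-MALS with detergent correction can check if the stoichiometry matters. The monomer may also run below its predicted mass, which is common for helical membrane proteins and does not by itself indicate degradation.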